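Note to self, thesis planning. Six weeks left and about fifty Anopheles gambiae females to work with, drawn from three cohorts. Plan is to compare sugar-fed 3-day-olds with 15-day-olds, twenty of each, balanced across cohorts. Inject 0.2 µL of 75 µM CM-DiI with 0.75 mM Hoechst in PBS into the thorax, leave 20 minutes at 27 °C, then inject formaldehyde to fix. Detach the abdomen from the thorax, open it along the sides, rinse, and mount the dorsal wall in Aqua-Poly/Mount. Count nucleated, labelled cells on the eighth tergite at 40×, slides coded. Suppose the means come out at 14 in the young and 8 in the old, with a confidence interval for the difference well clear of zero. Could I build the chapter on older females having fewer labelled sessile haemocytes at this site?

A difference of 14 against 8 is unlikely to come from one odd batch or from your expectations, since ages are balanced across cohorts and the slides are coded. Check your reasoning against the handling next. Separating the abdomen from the thorax damages the front end, well away from the eighth tergite. Fixing before opening should hold attached cells in place, rinsing removes free ones, and requiring a nucleus excludes most dye specks. An aqueous mountant also avoids solvents that could extract the dye.

What remains is whether a haemocyte is equally likely to be labelled at both ages. You inject into the thorax and count at the far end of the abdomen, so slower circulation or poorer uptake in old females could produce a tidy, repeatable difference with no cells missing. Coding and replication would not reveal that. However, 0.2 µL is a substantial volume for a mosquito, and haemolymph normally circulates many times in twenty minutes. Labelling in the old would have to fall to about 57% of that in the young to explain the whole gap, and nothing you describe suggests such a failure.

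Your wording, fewer labelled cells at this site, would hold either way. Still, the chapter's interest depends on the label being a fair guide to the cells, and you have about ten spare females with which to look. Process five of each age identically, add Hoechst again after dissection so that nuclear staining does not depend on circulation, and use transmitted light to compare the fraction of attached, haemocyte-shaped cells lacking DiI. That small sample would miss a subtle bias, but should expose one large enough to account for your result.

So yes, I would build the chapter on it, with that comparison run alongside the first cohort. I am fairly confident in the claim as you have phrased it, which concerns labelled cells on the eighth tergite and leaves open whether they die or move elsewhere with age.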